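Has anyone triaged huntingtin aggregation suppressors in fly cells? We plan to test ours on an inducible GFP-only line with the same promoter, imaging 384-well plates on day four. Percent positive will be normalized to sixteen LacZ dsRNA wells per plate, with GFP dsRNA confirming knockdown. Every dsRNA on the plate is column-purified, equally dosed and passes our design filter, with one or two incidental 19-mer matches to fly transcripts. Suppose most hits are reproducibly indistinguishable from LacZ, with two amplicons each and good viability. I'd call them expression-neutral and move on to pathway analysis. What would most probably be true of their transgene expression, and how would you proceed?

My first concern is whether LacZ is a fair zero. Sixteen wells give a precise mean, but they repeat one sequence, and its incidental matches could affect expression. Does agreement with many hits rule that out? Not safely. They were selected for fewer aggregates, which enriches for knockdowns that lower expression, so I can't use them as a neutral panel. If LacZ silences a gene that the reporter needs, hits with a similar modest loss would look unchanged. Nothing on this plate is known to show normal expression.

So their expression may be reduced along with LacZ's, and I wouldn't yet call them neutral. I would first compare LacZ with mock-treated cells and a second, unrelated dsRNA with no 19-mer matches on either strand. Use equal dsRNA doses and identical induction, and repeat on independent days. Read intensity per cell as well as percent positive, because a dimmed cell can still cross the threshold.

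If all three agree well within your tolerance, the baseline needs no correction. If both dsRNAs are equally low, that suggests a general effect of dsRNA treatment, and a dose-matched control remains the right reference. If only LacZ is low, suspect its sequence and replace it. Multiplying each hit's ratio to LacZ by LacZ's ratio to mock then gives a provisional correction.

In that last case, retest the retained hits against the clean control in both the GFP and huntingtin lines before starting pathway analysis.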